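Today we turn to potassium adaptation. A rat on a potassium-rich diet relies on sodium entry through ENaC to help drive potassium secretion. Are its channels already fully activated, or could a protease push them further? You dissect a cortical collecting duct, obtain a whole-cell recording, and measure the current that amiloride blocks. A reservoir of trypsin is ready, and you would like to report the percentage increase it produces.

Two things can happen once you open that tap. Trypsin raises the current quickly, but the effect then wanes, probably because channels are degraded. Meanwhile, the duct's current tends to climb on its own. If you wait for a plateau, you lose some of the first effect and collect more of the second.

So let the clock decide. Take amiloride off and on in two-minute cycles for the entire recording, making sure it clears each time. Your second baseline cycle, a minute before trypsin, is the reference. Divide the amiloride-sensitive current three minutes after trypsin by that reference.

Then do exactly the same in other cells, from the same segment and diet, with a sham solution change. Subtract their average ratio from each trypsin ratio and multiply by one hundred. That is your increase as a percentage of baseline. Plot both groups beyond five minutes, and real activation should pull away early.

The expected peak, at three to five minutes with 20 µg/ml trypsin, comes from a single laboratory using mice. Check it in rats before fixing your reading time.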